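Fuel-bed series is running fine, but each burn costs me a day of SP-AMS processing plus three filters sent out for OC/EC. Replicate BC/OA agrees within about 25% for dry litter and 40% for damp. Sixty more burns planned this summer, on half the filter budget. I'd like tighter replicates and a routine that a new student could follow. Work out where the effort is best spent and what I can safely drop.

Put the effort into fuel moisture and burn consistency. The worse agreement for damp litter suggests that the fires vary more than the measurements do.

1. Plot existing BC/OA against modified combustion efficiency, if you have CO and CO2, or against flaming duration. A tight trend confirms this and lets you compare burns at matched conditions.
2. Fix dry fuel mass, bed depth, airflow, dilution, ignition and the stopping rule. Equilibrate damp litter in sealed bags, refrigerated for about 48 hours, and oven-dry a subsample from each bed.
3. Batch-process with one peak list and template, using whole-burn integrated BC over integrated OA, both laser-on. Fit all carbon clusters, but use only C1+ to C4+ for BC and its calibration. If damp litter smolders, C5+ and larger clusters can greatly inflate BC, probably because the laser chars organics. Check this cutoff against your existing dry and damp filter results. Drop manual refitting once the template reproduces five old burns, summed the same way, within about 5%.
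4. Spend your 90 filters on one per burn (60), 12 duplicates, 10 backup filters for vapor adsorption and 8 blanks. If your current three cover separate phases, keep that scheme for six burns in place of the duplicates.
5. Keep daily particle-free backgrounds, flow and m/z checks, plus regular calibration and laser alignment.
6. Give damp conditions about two and a half times as many replicates, which equalizes precision at your present scatter, and randomize the order.

Give the student a one-page checklist and an old burn to reproduce. Keep collecting spare filters and freeze them, so odd results can be checked later.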